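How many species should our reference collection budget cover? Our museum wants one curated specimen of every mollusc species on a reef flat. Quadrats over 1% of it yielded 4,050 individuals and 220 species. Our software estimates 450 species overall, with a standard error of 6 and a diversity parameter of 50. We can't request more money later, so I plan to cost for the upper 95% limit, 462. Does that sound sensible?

Budget for about 495. Your error matches Fisher's ceiling variance, α ln 2, which overlooks the unsampled 99%. For a projected total S, use

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

Here s is observed species, U = S − s, x = n/(n + α) for n counted individuals, and X = N/(N + α), with N = 100n at your coverage. That gives a standard error of 23, so the upper limit is 450 + 1.96 × 23. This assumes logseries abundances across the flat and makes no allowance for clumping.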